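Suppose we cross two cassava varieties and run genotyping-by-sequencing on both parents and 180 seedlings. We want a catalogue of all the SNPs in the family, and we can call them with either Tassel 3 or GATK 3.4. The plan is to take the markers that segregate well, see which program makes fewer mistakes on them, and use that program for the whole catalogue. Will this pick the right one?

It will make them look about equally accurate. Yet in cassava, Tassel at genotype quality (GQ) ≥99 can call about 30 times more spurious SNPs than GATK at GQ ≥20. The excess sits at sites with too few heterozygotes to be segregating, which we infer are monomorphic. Our plan never looks there.

So remove unrelated samples, repeats and sites fixed for the non-reference allele. Filter on GQ and keep sites called in about 80% of plants or more. Then sort each caller's sites by Ho, the heterozygous fraction of called plants, and minor allele frequency (MAF).

Below Ho 0.2, count calls carrying the minor allele as errors. From 0.2 to 0.8, count minor-allele homozygotes if MAF is at most 0.37, and homozygous parents otherwise. Above 0.8, count homozygous progeny.

GQ scales differ, so vary the cutoffs until both callers make equally many calls in the two middle classes. This scoring hasn't been checked against independent genotypes, but it exposes what our plan hides. Choose your caller with all four counts in front of you.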